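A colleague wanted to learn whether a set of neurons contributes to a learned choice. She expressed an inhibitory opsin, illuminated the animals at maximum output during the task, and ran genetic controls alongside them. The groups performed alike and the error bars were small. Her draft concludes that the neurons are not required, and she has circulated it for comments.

Most people would first add animals to make the negative result more convincing. That would sharpen the estimate at maximum output and leave the real gap open. Silencing can alter behavior under weak light yet show nothing under strong light, possibly because membranes and feedback circuits respond nonlinearly.

I recommend repeating the task at 1, 5, 20 and 100 percent output, with genetic controls at each level because illumination can itself change choices. She should keep timing fixed, measure irradiance where the animals are, and check their movement. At each level she should report the experimental mean minus the control mean with its confidence interval, correcting for multiple comparisons and testing whether genotype interacts with dose.

A low-light effect that replicates in new animals would support a contribution under those conditions. Her present conclusion needs negligible effects across the range and verified inhibition. It may survive, since how often bright light hides effects is unknown. Meanwhile, the draft should read, "No effect was detected at this intensity, and a contribution remains possible."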